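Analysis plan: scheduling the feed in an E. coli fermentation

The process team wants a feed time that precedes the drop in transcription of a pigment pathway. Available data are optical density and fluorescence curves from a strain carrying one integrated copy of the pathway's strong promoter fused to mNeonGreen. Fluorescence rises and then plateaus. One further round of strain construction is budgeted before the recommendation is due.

The plateau cannot set the feed time, because stable mNeonGreen persists after transcription falls.

**Reporter.** We will add the ASV degradation tag, which should preserve over half the signal and give a half-life of around one hour. The customary AAV works on plasmids but can push a single-copy reporter into background, leaving no decline to time. The tag sensitivity of mNeonGreen adds to that risk.

**Qualification.** Experience with these tags is inconsistent, so we will verify performance in our ClpXP-positive host. Brightness will be compared with nonfluorescent cells and the untagged fusion at the same site. Drug-sensitive cultures from each relevant growth phase will receive chloramphenicol and spectinomycin, with readings every ten minutes for three hours. Half-life is the time for the tagged/untagged ratio to halve, after background subtraction and density normalization. The reporter must also track a known shutoff.

**Decision.** Feeding will precede the onset of decline, with a margin for the measured reporter lag. Readings from prolonged starvation will be excluded unless turnover is validated there.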